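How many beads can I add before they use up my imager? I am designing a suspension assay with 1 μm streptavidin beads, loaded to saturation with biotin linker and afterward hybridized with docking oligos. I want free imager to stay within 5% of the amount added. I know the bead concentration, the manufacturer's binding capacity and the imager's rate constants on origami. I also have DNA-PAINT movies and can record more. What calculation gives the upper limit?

Most people multiply bead concentration by the manufacturer's capacity, roughly 3 × 10⁵ oligos each, but that could make your limit a thousand times too strict. With your preparation, imagers may reach only 10² to 10³ sites per bead. Packing estimates also overshoot, and bulk assays include inaccessible strands. The evidence covers one product and the cause is untested, so measure first.

1. Image whole beads with HILO and an astigmatic lens, since TIRF covers only the bottom.
2. Aim for n = k_on × c × t near one, where c is imager concentration and t is duration. For k_on = 10⁶ M⁻¹ s⁻¹, use 500 pM, 30 minutes and 100 ms frames. Reduce c if spots overlap.
3. Locate beads by autofluorescence and extract their clouds with DBSCAN. Discard misshapen clouds, and report the fraction of beads indistinguishable from background.
4. Combine localizations in consecutive frames into events, splitting groups farther apart than the mean lateral uncertainty. Skip whole-bead qPAINT dark times if events coincide.
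5. Simulate beads with various site numbers N, using binding rate k_on × c and your off-rate. Find the N that reproduces each bead's event total E. It should be roughly E/n.
6. Check that N holds with half the movie or another concentration, and that noncomplementary beads give far fewer events.

Now take the mean N and K_d = k_off/k_on. With b beads per liter and little depletion, the bound fraction of imager is about Nb/[N_A(K_d + c)], where N_A is Avogadro's number and c is now your assay concentration. Your limit is therefore b ≈ 0.05 × N_A × (K_d + c)/N.

Report the distribution as origami-equivalent accessible sites. A slower true on-rate makes N an undercount, which these checks cannot detect, so keep the same k_on in K_d. The counting has been demonstrated up to about 2,000 sites per μm² and does not give total DNA loading.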